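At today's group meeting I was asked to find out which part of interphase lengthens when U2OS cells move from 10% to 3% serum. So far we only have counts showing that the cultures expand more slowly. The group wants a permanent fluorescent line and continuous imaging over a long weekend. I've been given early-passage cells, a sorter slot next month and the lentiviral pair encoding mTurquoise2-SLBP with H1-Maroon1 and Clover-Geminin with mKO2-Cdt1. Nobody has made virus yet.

I should cut H1-Maroon1 out before packaging and build a three-color line. Sorting on its steady signal would be easy, but the integrated fusion can reduce U2OS proliferation, leaving even my 10% serum control slow. Cdt1, SLBP and Geminin already separate the interphase stages.

That means a map check, EcoRI digestion, backbone purification, religation and junction sequencing. I'll place separate SV40-driven resistance cassettes in the MluI sites and select transduced cells for four to seven days, beginning around 200 µg/mL G418 and 150 µg/mL hygromycin, subject to kill curves.

For sorting, I want an unsynchronized, full-serum flask split at least 48 hours earlier. My G1 gate gets low Geminin, middling SLBP and modest Cdt1. The corner brightest for both Cdt1 and SLBP stays out, because its often quiescent or senescent cells could mimic a serum response. I'll locate it by low Ki67, high p21 and big nuclei in parallel wells.

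The growth penalty isn't well characterized, so I'll compare my finished line with parental cells at both serum levels before trusting any timings.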